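A test adjusted to strong performers can turn "less" into "none", because anything below its threshold looks like background.

Tumour cells in blood, for instance, are counted by staining the protein cytokeratin. Antibodies carrying their own dye reveal cells rich in it, but miss most cells that have little. Validation on a bright cell line conceals the loss. A brighter, two-layer stain, checked on the dimmest relevant line, recovers many more.

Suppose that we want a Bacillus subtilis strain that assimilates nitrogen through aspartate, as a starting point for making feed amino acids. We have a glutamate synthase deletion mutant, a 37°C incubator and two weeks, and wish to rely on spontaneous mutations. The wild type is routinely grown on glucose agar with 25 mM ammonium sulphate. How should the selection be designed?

Simply adopting the routine agar would mean trusting conditions proved only on the best performer, and lesser ones could drop out of sight. The wild type corresponds to the bright cell line. The dim cells are new mutants that drive aspartase, normally a degradative enzyme, backwards. They probably gain too little from the usual ammonium supply to form colonies, so we might abandon a strain that is within easy reach.

The microscopist can amplify the signal afterwards. Our signal is growth itself, so we must help the reaction by supplying substrate far above the standard level. Prepare glutamate-free glucose agar with 134 mM ammonium sulphate and 74 mM urea, amounts known from experience with this bypass. Alongside it, pour the routine agar and versions with each addition alone. Spread about 10⁷ washed cells per plate, incubate for at least eight days, and pick both early and late colonies as candidate strains.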